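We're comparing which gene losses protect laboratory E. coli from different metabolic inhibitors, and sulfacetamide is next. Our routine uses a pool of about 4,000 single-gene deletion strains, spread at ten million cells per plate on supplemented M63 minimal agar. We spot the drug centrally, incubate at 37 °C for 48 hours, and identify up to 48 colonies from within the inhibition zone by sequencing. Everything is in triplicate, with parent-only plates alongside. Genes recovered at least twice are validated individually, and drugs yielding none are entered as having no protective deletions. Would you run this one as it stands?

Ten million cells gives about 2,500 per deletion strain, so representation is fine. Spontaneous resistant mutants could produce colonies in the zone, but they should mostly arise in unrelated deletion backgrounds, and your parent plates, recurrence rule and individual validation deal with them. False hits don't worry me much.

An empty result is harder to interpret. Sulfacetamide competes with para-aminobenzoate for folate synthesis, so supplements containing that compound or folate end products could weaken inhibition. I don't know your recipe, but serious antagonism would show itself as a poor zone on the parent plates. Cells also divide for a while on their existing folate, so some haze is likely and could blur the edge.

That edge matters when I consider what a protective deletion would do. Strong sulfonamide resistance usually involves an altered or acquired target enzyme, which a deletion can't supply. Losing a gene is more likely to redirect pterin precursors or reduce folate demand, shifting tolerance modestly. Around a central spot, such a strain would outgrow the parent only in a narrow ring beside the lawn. With 2,500 cells per strain, even a ring covering a few percent of the plate holds dozens. But how fast would they grow there? They would still be partly starved of folate, on minimal agar, so they could well be invisible at 48 hours. The lawn would look finished because it sees little drug, and all three replicates would agree on an empty zone. Validation can't rescue strains you never picked.

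So I would change the endpoint. The length of the wait comes from limited experimental evidence: sulfonamide plates can need about a week, although two days serves for most other drugs. That is a working figure, and the minimum is unknown.

Photograph at 48 hours, keep the plates at 37 °C without letting them dry, and pick and score at seven days. Keep the parent-only plates equally long, to reveal colonies due to mutation or fading inhibition. Give validation the same week, and until then enter an empty zone as inconclusive.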